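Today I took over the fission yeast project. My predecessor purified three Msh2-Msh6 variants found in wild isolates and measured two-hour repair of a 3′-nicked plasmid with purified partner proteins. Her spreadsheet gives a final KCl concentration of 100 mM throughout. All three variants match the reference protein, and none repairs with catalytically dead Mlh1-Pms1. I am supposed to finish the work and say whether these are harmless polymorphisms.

The KCl column never changes, and that limits what I can conclude. An activation defect can be invisible at 100 mM yet severe at 140 mM, perhaps because weak contacts hold better in less salt. Her dead-enzyme control tells me which nuclease is required, but a masked variant would pass it too.

First I will total the salt from every addition, including protein stocks, by summing concentration times volume and dividing by reaction volume. Then I will put each variant beside the reference at 100 and 140 mM. I need the same totals in thirty-minute nicking reactions without Exo1, RPA or polymerase, read on a denaturing blot, since long repair incubations can blur partial defects.

From three or more experiments, I will calculate (variant − background)/(reference − background) at each concentration and look for a decline as salt rises.

The basis for 140 mM is narrow and may not transfer to these proteins. If the reference weakens, I will use the highest intermediate concentration that leaves it intact. Even a steady ratio needs mutation rates in cells before I write "harmless."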